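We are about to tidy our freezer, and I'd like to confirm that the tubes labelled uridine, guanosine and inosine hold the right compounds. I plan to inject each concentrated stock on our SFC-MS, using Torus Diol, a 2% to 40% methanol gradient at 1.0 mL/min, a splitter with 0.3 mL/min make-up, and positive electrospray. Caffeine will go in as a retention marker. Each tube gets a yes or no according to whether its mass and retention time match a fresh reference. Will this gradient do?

Your verdict for each tube rests on mass and retention time, and no peak area enters into it. That makes the gradient fine as written.

On this setup, a 2% start does make caffeine's MS area vary, with a relative standard deviation of around 15% despite the make-up flow. That would matter if you were dividing by it to calculate concentrations. Its retention time stays stable, however, and retention is all you are asking of it.

Equilibrate the column, run a blank, and inject the three fresh references with caffeine added. Then inject the stocks in the same diluent, diluting any that overload the column or detector. Put blanks between them so that carryover cannot be mistaken for a match. For each tube, extract the expected ion and compare its retention time with the reference, using caffeine's position to watch for drift. There is no need to repeat a run because the caffeine peak looks larger or smaller.

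Keep the 2% start, and accept each tube that matches on both counts.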